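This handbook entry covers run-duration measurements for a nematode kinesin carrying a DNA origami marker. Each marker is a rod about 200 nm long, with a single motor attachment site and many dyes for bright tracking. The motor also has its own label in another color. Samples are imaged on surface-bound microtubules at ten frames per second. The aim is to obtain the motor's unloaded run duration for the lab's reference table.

The untethered rod is much larger than the motor and diffuses slowly. Despite negligible drag, it may let detached motors rebind unseen, merging runs.

1. Plan for runs about 1.5 times longer, with room for doubling, because this factor is untested for your construct.
2. Score motors with and without rods separately, because pooling hides the difference.
3. Use one minimum duration for both fits so that they are comparable, and bootstrap the ratio of means.
4. Repeat at higher salt, which should shrink the ratio if rebinding is responsible.
5. Tabulate the bare-motor duration, because the rod-carrying value may be inflated.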